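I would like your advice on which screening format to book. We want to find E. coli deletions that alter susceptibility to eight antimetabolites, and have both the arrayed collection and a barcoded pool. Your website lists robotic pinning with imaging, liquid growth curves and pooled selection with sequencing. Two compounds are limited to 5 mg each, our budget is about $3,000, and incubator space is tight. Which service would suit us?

Book pooled selection with sequencing. It uses the least compound and incubator space, and is the likeliest to fit $3,000, though please confirm with a quote.

Use defined minimal medium, since rich media mask many antimetabolites. Find doses that slow growth by about 30 to 50%, then grow 2 mL cultures for about ten generations. Eight compounds at two doses in triplicate, plus controls, makes about 54 samples at 2 million reads each. At 50 µg/mL, that uses under 1 mg per compound. If the quote is too high, drop one dose.

Auxotrophs will drop out, and cross-feeding can hide some effects, so retest your top hits from the arrayed collection with liquid growth curves. Pinning is better if cross-feeding is a major concern, but needs far more compound and space.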